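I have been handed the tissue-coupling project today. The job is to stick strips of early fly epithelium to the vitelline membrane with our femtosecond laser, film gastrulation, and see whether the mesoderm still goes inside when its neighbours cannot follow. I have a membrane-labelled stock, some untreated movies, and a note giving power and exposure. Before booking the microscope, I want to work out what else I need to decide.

How long a strip stays stuck depends on where I put the focus. At the epithelium–membrane interface, the bond should outlast mesoderm invagination. Just 2–5 μm into the tissue, where I would instinctively aim, it resists and then lets go, and I could mistake the recovery for independence. So I will focus right against the membrane, refocusing as the egg curves. This is bench experience with no measured holding times, and lateral cells barely move early on anyway, so I will follow every strip by kymograph until invagination is over.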